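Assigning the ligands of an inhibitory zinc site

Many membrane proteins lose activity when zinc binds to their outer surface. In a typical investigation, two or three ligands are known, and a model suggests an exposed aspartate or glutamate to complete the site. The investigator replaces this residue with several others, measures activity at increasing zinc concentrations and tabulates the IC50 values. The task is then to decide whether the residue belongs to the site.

Read the alanine result first. If inhibition is unchanged, the side chain is unnecessary for it and the predicted contact is doubtful. Shifts of severalfold with lysine or cysteine do not remove that doubt. Lysine can act electrostatically from a distance, and cysteine can create a new contact, so either may alter inhibition at a position that normally never touches zinc.

Interpret only mutants with adequate activity and surface expression. Titrate from submicromolar to millimolar zinc beside wild type and a mutant lacking an essential ligand, which reveals background inhibition. Compare a one-component fit with

v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2),

where v/v0 is activity relative to the zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report both K1 and f.

Some sites tolerate losing a ligand, so a silent alanine is not decisive. Question the model, mutate other candidates and seek a zinc-bound structure before assigning the contact. Findings differ among laboratories, so check this reading against residue-to-zinc distances in your own protein.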